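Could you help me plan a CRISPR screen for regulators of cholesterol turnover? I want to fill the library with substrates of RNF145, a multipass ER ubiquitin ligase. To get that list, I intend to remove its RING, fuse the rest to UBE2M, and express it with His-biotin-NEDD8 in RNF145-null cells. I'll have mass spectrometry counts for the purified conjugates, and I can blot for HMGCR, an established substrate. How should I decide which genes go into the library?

Those counts arise when the fusion binds a protein and transfers tagged NEDD8 onto it. A substrate that escapes labeling never reaches your library, so settle the construct first.

With another ER ligase, AMFR, the full RING deletion is expressed yet labels poorly. Short fusions of its cytosolic CUE domain, with or without G2BR, label more and modify even a membrane-anchored substrate. Nobody knows why, and RNF145 may rank differently.

Build short, RING-free cytosolic fusions alongside your long one. Express them in parallel in the null cells with tagged NEDD8, using unfused RNF145 as the baseline. Blot for the fusion, total conjugates and NEDD8-modified HMGCR. Include unfused UBE2M and a binding-defective fusion to reveal labeling that doesn't require binding.

Advance only constructs that both increase total labeling and modify HMGCR, ideally two, and redesign if none does. In the resulting lists, look for known partners, disregard RNF145 itself, and don't read list length as specificity. Draw your library from those screens, treating its members as candidates until binding and ubiquitination assays confirm them.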